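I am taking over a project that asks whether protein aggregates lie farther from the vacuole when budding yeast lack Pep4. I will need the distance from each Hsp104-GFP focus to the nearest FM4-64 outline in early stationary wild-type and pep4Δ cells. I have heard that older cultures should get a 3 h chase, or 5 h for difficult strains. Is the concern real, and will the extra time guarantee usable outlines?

Yes, the concern is real. Early stationary pep4Δ cells label more slowly than wild type, and plenty still have plasma membrane and punctate dye at 3 h. My script would measure to the nearest red object, vacuole or not, so a staining difference could become a distance difference.

No, neither time is a guarantee. Three hours is a workable start, given reports that delivery takes much longer than in log phase, where half an hour does. Five hours is only something to try. If the lagging cells happen to be stalled or dying, waiting will not finish the job.

So I will pulse for 5 min at 2 µM, wash, and count clean rims versus surface or spotty signal at 3 h in age-matched strains. If almost all are clean, I am done. Otherwise I will test 5 h and adopt it only on seeing improvement, offsetting the pulses to keep imaging ages equal. If poor labelling persists, I will record its frequency, check viability, and measure distances to a validated vacuolar membrane protein instead.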